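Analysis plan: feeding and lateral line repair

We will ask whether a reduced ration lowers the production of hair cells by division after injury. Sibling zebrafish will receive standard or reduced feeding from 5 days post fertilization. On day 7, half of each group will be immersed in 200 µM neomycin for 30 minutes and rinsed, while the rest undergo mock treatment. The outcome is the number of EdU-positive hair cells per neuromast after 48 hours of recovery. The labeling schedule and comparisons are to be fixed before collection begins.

EdU will be supplied during recovery, beginning at the final rinse. Labeling has to start earlier when damage is prolonged, as with 24 hours of gentamicin, because precursors may then finish DNA synthesis while still in the drug. Our exposure ends after 30 minutes. The expected proliferative peak, about 12 to 21 hours after injury, therefore falls well inside the conventional window.

1. A subset of each group will be fixed about an hour after rinsing, once acute cell loss has occurred. Treated larvae will provide survivor counts, and mock-treated larvae will provide starting hair cell numbers.
2. All remaining larvae will recover in 500 µM EdU for 48 hours on their assigned ration. They will then be fixed and stained for EdU, otoferlin and nuclei.
3. A scorer blind to group will count total and double-positive hair cells through confocal stacks of the same named neuromasts. Counts will be averaged so that each larva contributes one value.
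4. The assay will be accepted if injured larvae on the standard ration show more labeled hair cells than their mock-treated siblings, which will have some through normal growth.
5. For each ration, the injury response will be the mean labeled count in treated larvae minus that in mock-treated larvae. The primary estimate will be the difference between these two responses, reported with a 95% confidence interval.
6. Regrowth will be estimated separately as the final hair cell count minus the corresponding group's mean from step 1. Starting numbers will be reported beside it, because neuromasts tend to return to their previous size.

Labeled counts depend on the survival of new cells as well as their production. If reduced feeding lowers the response, we will compare one-day and two-day recovery samples and stain for cleaved caspase-3 before attributing the difference to less division.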